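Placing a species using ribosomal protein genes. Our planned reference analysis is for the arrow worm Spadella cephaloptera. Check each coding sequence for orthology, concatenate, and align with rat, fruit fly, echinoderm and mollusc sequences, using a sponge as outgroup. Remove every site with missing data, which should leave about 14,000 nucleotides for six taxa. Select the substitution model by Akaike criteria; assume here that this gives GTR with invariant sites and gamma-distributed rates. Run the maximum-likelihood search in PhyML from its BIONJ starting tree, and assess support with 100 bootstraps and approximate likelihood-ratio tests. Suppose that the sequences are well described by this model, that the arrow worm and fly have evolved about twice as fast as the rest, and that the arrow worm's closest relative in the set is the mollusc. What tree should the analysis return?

The first thing I wonder about is long-branch attraction, since the two fast lineages, arrow worm and fly, could share bases by convergence and be drawn together or towards the sponge. That chiefly afflicts parsimony, or likelihood under an inadequate model. Here the model describes the sequences well, so it accounts for the expected convergence. If I picture rough branch lengths of 0.2 substitutions per site for the slower taxa and 0.4 for the faster ones, the contrast is moderate. I would need much more extreme lengths, or an almost zero internal branch, to expect trouble.

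Next I ask whether the signal runs out through saturation. About 4,700 of the 14,000 sites are third codon positions, and many will be close to randomised at this depth. That leaves about 9,300 first and second positions in conserved proteins, and the rate distribution lets the fastest sites count for little. An illustrative internal branch of 0.02 substitutions per site represents about 280 changes. Even if only a third remain recognisable, I have around 90, against sampling noise probably in the low tens. A much shorter branch would weaken support, but would not systematically favour the fly.

Could the search get stuck near a poor BIONJ tree? Six taxa allow only 105 unrooted topologies, and a misplaced arrow worm would probably be one rearrangement from its correct position. PhyML should manage that easily.

I therefore expect the analysis to recover the arrow worm as sister to the mollusc, with the fly as sister to that pair, and the rat and echinoderm together on the other side. Rooted on the sponge, that is (sponge, ((rat, echinoderm), (fly, (mollusc, arrow worm)))). The arrow worm and fly should have visibly longer branches without grouping together. Bootstrap and likelihood-ratio support will probably be good, with exact values depending on the internal branch lengths.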